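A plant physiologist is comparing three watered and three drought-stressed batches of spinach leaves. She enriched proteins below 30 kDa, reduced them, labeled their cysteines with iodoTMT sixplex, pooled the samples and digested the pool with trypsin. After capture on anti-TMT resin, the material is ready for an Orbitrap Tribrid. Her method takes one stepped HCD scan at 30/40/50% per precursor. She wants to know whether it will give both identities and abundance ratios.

The choice follows from how the spectrum forms. Collisions must break the backbone to give sequence ions and cleave the tag to give reporters. One scan is enough whenever its energy range serves both reactions.

For an intact proteoform, the two requirements lie far apart. Stepping through 30/40/50% may deliver six reporters for only about a quarter of cysteine-containing identifications. That gap is the reason to give whole proteins separate scans, with CID at 25% for sequence and HCD at 80% for reporters.

This pool, however, was digested with trypsin. Its precursors are peptides, which yield reporters and sequence ions over overlapping energies. A second scan would take time from other precursors to bridge a gap that is absent here.

She should therefore keep her stepped HCD method. She can search the spectra with iodoTMT on cysteine, filter to a 1% false discovery rate, correct the reporters for isotopic impurities and exclude heavily co-isolated spectra. After normalizing for loading, she can compare the three drought channels with the three watered channels as usual.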